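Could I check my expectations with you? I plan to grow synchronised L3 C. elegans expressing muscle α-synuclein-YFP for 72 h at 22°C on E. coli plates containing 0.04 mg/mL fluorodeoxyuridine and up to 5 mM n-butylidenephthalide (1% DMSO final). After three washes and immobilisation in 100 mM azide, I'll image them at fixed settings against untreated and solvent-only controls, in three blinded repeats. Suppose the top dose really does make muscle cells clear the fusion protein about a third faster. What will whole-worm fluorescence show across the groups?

Fluorescence tracks clearance only if synthesis and brightness per molecule stay comparable. With constant synthesis, clearance a third faster lowers the steady-state pool to 1/1.33, or about 75% of control. Slowly exchanging aggregates would make the fall at 72 hours smaller.

Azide immobilisation suits robust fluorophores, but YFP is sensitive to acid and small anions, so 100 mM azide could dim it. A shared proportional loss cancels between groups, however, provided that the interval before imaging is short and matched.

The top dose could also reduce feeding or growth. Mimicking the whole effect would require roughly a quarter less reporter production. Nothing given indicates such impairment, internal exposure is probably far below the plate concentration, and treatment starts after early development. Body area from the same images and a pumping count before immobilisation would reveal substantial impairment.

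Untreated and solvent-only worms should therefore look similar, with the top dose modestly dimmer, by up to roughly 25%, and lower active doses falling between. Incomplete equilibration and unsubtracted gut autofluorescence would narrow the difference. That decline would be consistent with faster clearance, although fluorescence alone cannot distinguish it from reduced synthesis.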